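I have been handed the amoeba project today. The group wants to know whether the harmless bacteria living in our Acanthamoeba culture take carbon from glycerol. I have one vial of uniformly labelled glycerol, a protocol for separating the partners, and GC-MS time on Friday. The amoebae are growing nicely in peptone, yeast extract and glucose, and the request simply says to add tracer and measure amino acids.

I cannot just spike that broth. Glycerol must cross the host, and in J774A.1 macrophages harbouring Listeria, a mere 2.5 mM glucose can leave both partners healthy but unlabelled. There, the solution is to withdraw glucose at infection, briefly.

I will grow my already colonised amoebae with glucose, wash them into glucose-free medium with 20 mM labelled glycerol, and harvest after about six hours. Amoebae may behave differently, so I will include a glucose-containing twin and check viability. If neither partner labels, I will suspect delivery and leave the bacterial question open.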